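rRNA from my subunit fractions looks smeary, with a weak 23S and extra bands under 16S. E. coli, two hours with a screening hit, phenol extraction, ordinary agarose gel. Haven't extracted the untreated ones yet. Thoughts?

That sounds like rRNA degradation, more likely during the prep than from your compound, though you can't tell without the untreated samples. Extract those next, alongside leftover treated fractions and some known intact RNA.

1. If both sets are degraded, suspect RNase from the lysate or reagents. Keep everything cold, use fresh solutions, and put fractions promptly into SDS and phenol. Degradation of the intact RNA implicates the extraction or gel. Otherwise, try an RNase I deficient strain such as MRE600.
2. If intact RNA smears even when loaded directly, blame the gel. Clean the tank, use fresh buffer, and heat samples in formamide loading dye at 65°C for 5 minutes, since folding alone can produce extra bands. A denaturing gel will settle any doubt.
3. If only treated samples are affected, the hit may be causing breakdown, possibly just by killing cells. Extract total RNA straight from cultures with hot phenol at 0, 15, 30 and 120 minutes, with vehicle controls and viable counts. Damage before viability falls is the interesting result. Intact total RNA would suggest that treated particles are fragile during purification.

Load 30S and 50S fractions separately, at about 0.5 to 1 µg each, since weak 23S is expected on the 30S side.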